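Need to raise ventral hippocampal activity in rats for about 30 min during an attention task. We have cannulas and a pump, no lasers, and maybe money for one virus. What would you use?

I'd infuse low-dose picrotoxin through your existing cannulas and save the virus money. Blocking GABA-A inhibition increases local burst firing and comfortably covers 30 minutes.

Pilot 50 to 75 ng per side in two or three animals first, because the ventral hippocampus is prone to seizures. Even a nominally subconvulsive 100 to 150 ng can cause wet dog shakes in most rats and occasional convulsions, which could pass for poor attention in your scores. This varies between labs, so check each dose in your own animals. Facial twitching, wet dog shakes, wild running or behavioural arrest mean you should stop and reduce the dose.

Infuse 0.5 µl per side over one minute, leave the injectors in for another minute, and start testing about ten minutes later. Compare saline and two tolerated doses within subjects in counterbalanced order, with at least two days between infusions and a return to baseline performance. Give a mock infusion first, since the handling itself can disrupt a trained rat.

Watch every rat throughout, as signs appear about 5 to 30 minutes after infusion. Exclude sessions with convulsions and check that any deficit holds in those free of milder signs. Ventral hippocampal activation also increases locomotion, so record omissions, premature responses and reward collection latencies alongside accuracy. Confirm placements histologically.

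If you need more than about five or six sessions per rat, or infusion handling spoils performance, buy an excitatory DREADD such as AAV-CaMKIIα-hM3Dq. Inject roughly 0.5 µl per side, allow three to four weeks, and start with CNO at 1 mg/kg IP, 30 minutes before testing. This favours excitatory neurons, but lasts hours and can also cause seizures. With only one virus, give the ligand to sham-operated rats as your control.

Local NMDA is another cheap option if you specifically want direct excitation, although its effect is less steady and the hyperactivity can swamp an attention measure.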